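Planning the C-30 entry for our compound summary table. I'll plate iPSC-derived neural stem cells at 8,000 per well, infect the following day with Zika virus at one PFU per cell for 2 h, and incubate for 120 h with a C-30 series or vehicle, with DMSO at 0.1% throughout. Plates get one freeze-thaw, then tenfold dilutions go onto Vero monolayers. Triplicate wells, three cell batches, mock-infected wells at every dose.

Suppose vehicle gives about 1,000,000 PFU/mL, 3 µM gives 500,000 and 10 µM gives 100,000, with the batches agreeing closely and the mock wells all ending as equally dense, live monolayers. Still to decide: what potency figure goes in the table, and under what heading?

Enter about 3 µM under "Antiviral EC50, Zika infectious yield reduction, neural stem cells, 120 h". Yield halves at 3 µM and falls 90% at 10 µM, so an EC90 of about 10 µM can go alongside it.

Could C-30 simply be killing the cells that make the virus? That would require substantial cell loss at these doses, yet the mock wells are equally dense and alive throughout, so it doesn't explain a tenfold drop. DMSO is matched and the three batches agree. The freeze-thaw means the titres cover cell-associated plus released virus, which belongs in the footnote, together with the inoculum of one PFU per cell and "no visible cytotoxicity at 10 µM".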